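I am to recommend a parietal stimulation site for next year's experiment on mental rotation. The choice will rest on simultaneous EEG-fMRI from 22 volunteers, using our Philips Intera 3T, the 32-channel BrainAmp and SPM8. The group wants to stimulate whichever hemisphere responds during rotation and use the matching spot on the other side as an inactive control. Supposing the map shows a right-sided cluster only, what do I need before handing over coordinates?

The control site is the weak point, because I would be calling it inactive when it might never have been tested. On this setup, left parietal cortex can be dark enough for SPM to discard, sometimes in most participants. A voxel must exceed 80% of the global mean in every volume, and the group model needs it in everyone. One person could erase the site, and no statistical threshold would restore it.

Before opening the activation map, I will overlay the first-level and group masks on the anatomy, calculate the included fraction of each candidate region, and look for dark patches matching any holes in each person's mean functional image.

If cortex with usable signal is missing, I will rescale the normalised, smoothed images. That is workable, although it has not been shown to beat changing the mask.

1. I take each volunteer's smoothed mean image, M.
2. I average these to get the grand mean, G.
3. I calculate C = G / M at each voxel, guarding against near-zero denominators.
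4. I multiply all that volunteer's smoothed volumes by C.
5. I refit both model levels and confirm that the masks cover both sites.

This only brings people to the group average, so darkness they all share will stay. For remaining holes, I will try a lower intensity threshold with an explicit brain mask, knowing that noisy voxels may enter. Anything without usable signal gets reported as not assessable.

Multiplication raises noise along with signal, so I must compare temporal signal-to-noise ratio between hemispheres before testing the side difference. I will also regress each person's activation estimate on their regional attenuation, 1 − M / G. A relationship would suggest lingering artefact, and its absence in 22 people would reassure me only modestly.

I will hand over coordinates only for cortex that was tested, and no site will become our control merely because it is blank on the map.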